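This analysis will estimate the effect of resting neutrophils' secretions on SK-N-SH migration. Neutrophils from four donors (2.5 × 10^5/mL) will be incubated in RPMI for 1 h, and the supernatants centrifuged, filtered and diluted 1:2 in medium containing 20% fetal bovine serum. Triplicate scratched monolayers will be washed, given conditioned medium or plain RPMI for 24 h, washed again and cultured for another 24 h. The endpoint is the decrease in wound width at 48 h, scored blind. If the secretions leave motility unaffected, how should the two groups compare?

The conditioned-medium wounds should close more, even if the secretions do nothing. Taking the 1:2 dilution as equal volumes, those cells receive 10% fetal bovine serum for the first 24 h, while the controls in plain RPMI receive none. Serum promotes both migration and division, and a shared medium on the second day will not erase that head start. Greater closure therefore cannot be credited to neutrophils.

The control must instead be RPMI incubated without cells, then centrifuged, filtered and diluted identically in the same serum-containing medium. With serum matched, inactive secretions should give similar closure in both groups, assessed with the four donors as the replicates.

Could the secretions alter closure through cell number? Over 48 h there is time for division to contribute, although a dilute, one-hour supernatant from resting cells is probably a much weaker influence than serum. If a difference survives the corrected control, we will check parallel cell counts or repeat with division blocked before attributing it to motility.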